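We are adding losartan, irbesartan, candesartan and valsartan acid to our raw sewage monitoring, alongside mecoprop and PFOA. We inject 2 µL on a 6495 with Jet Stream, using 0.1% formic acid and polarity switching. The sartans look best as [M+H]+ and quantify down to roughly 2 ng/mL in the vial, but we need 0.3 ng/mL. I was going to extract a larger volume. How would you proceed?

Change the additive before extracting more sewage, which would also concentrate the matrix. With 1 mM ammonium fluoride in place of formic acid, expect most sartans to respond about ten times as strongly, enough to bring your target within reach. Mecoprop and PFOA should differ by only 20–40%, so they can stay in the same run in negative mode.

Make a 5 ng/mL mixture, since a strong standard could saturate and conceal the improvement. Inject it several times with each eluent, checking both polarities. Rinse the system thoroughly between eluents and open up the time windows, because the pH change shifts retention. For every analyte, divide the average area in fluoride by the average in acid. This matters because the tenfold estimate has not been widely confirmed.

Next, dilute until the weaker transition has a signal-to-noise ratio of 10, and compare that concentration with your target.

Finally, calculate 100 × (spiked extract area − unspiked extract area) / solvent standard area, aiming for 80–120%. Retain labeled surrogates, as valsartan acid can lose about a third of its response even after cleanup.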